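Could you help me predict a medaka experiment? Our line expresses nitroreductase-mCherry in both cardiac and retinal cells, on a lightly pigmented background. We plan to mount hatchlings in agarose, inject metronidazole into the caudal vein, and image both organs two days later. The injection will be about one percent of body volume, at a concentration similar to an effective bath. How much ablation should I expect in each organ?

Your drug enters as a small packet in a flowing stream, with one of the targets directly downstream. In any such arrangement, dividing the amount by the total volume describes the state after mixing. It can badly underestimate what the first site along the stream experiences.

For your hatchlings, that arithmetic gives a hundredth of the bath concentration and predicts no ablation anywhere. But the heart receives the packet early, and the retina only after further dispersal. Trusting the average could make you abandon a useful way to separate them.

In larval zebrafish, caudal vein metronidazole can deplete nitroreductase-expressing heart cells without a detectable change in retinal cells that also express it. The heart's early exposure is probably responsible, and although the drug can enter nervous tissue, too little may arrive to kill. The evidence comes from one line, so in medaka I would only suspect the same pattern, and I can't offer a percentage.

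Run a pilot with several doses and matched vehicle, starting at about eight fish per group. Subtract background, then calculate 1 − treated mean / vehicle mean separately for heart and retina. If the approach transfers, some dose should give clear cardiac loss with little retinal change. Choose the lowest such dose, then use larger groups to put a useful upper limit on retinal loss.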